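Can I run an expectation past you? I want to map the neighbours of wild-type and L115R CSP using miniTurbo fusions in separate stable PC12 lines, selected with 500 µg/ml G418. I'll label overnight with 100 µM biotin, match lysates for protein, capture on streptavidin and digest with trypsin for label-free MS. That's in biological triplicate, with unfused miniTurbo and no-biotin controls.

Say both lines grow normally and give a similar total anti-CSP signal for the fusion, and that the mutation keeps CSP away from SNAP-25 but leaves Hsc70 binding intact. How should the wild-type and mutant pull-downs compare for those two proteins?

Each pull-down records how much of a protein was biotinylated overnight and then recovered, so the question is whether anything besides proximity differs enough between the lines to distort that record.

Lower expression of the mutant would reduce labelling across the board. Mimicking a strong loss of SNAP-25 would take a severalfold deficit, which the similar total fusion signals argue against. It would also lower Hsc70 labelling, so it would not readily produce a selective loss.

Lysis deserves attention because L115R lies in the cysteine string region and promotes CSP oligomers and aggregates. Some mutant fusion could be lost on clearing the lysate, or have a less accessible ligase. However, biotin is attached covalently in the living cell, and labelled neighbours are captured independently of the bait. Most labelled Hsc70 would have to remain trapped in discarded material to reverse the expectation, which is unlikely for a chaperone that cycles on and off its partners, given a strong detergent extraction. Aggregates might instead recruit somewhat more Hsc70.

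The remaining reagents offer little scope for a mutation-specific effect. Both lines receive the same G418 and grow normally. Free biotin could compete for streptavidin, but routine cell washing removes most of it, and any carryover should be similar. Biotinylation blocks trypsin at modified lysines, but both proteins supply many unmodified peptides. Hsc70 does stick to beads and is labelled by free ligase, which may make its enrichment modest, but the controls measure that background.

SNAP-25 should therefore be enriched in the wild-type pull-down and markedly lower in the L115R pull-down, possibly near control levels. Hsc70 should be recovered at broadly similar levels with both fusions, although exact equality is not required. Retained Hsc70 labelling would also support the mutant ligase being active, making the SNAP-25 decrease interpretable as a selective loss of proximity.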